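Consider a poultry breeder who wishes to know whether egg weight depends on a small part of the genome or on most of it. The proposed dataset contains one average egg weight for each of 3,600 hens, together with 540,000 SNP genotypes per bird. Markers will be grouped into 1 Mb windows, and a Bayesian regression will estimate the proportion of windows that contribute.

Such datasets arise because adding markers is much cheaper than rearing and recording more birds. The resulting ratio, here 150 to one, matters. In simulated cattle at that ratio, a common-variance model selects nearly all windows although only a tenth contain causal loci, and similar behaviour should be anticipated in hens. If, as seems likely, the excess windows are capturing residual noise, their selection says nothing about egg biology. Separate window variances fail differently, leaving the proportion close to its starting point.

The analyst should first generate traits with known proportions from the hens' genotypes. The common-variance model is fitted from 0.04 and 0.4 to the entire panel and to an evenly spaced subset of about a dozen SNPs per bird, roughly 43,000. In that subset, each of an included window's m SNPs enters with probability min(1, 10/m).

Recovery on the entire panel permits direct estimation, while failure on both calls for several assumed proportions. Where only the subset succeeds, the breeder should try fixing its estimate in the dense analysis, first comparing that procedure with true-proportion runs on the generated traits.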